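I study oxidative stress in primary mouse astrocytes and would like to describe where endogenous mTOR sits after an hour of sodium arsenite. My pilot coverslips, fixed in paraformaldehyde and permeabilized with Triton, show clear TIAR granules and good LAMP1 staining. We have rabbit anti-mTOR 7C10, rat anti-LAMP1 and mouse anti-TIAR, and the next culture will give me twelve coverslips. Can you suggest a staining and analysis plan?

Obtain a second mTOR antibody before using that culture. Your three antibodies would make a tidy triple stain, but 7C10 shows lysosomal mTOR and can leave granules looking empty even when they contain it. Santa Cruz sc-1549-R reveals the granule pool. If you cannot get it, screen antibodies to other epitopes on arsenite-treated cells.

1. Divide the coverslips into untreated and arsenite groups, each with control and mTOR knockdown cells. This leaves three coverslips per combination.
2. Stain one with 7C10, one with sc-1549-R and one for Raptor, adding LAMP1 and TIAR throughout. The two mTOR antibodies must stay apart because both are rabbit.
3. Calculate intensity inside each marker's mask divided by intensity in adjacent cytoplasm. Report each antibody separately, since their brightness cannot be converted into shares of total mTOR.
4. Consult Raptor before calling either pool mTORC1, as it can leave lysosomes while 7C10 staining stays.

Support for this antibody selectivity is qualitative, and astrocytes may behave differently from HeLa cells. Trust the granule signal only if knockdown reduces it.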